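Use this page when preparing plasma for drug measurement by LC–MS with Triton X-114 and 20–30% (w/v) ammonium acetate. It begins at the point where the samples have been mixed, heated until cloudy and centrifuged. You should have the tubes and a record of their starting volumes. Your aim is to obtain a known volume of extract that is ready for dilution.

1. Find the viscous surfactant phase and count the layers. At these salt levels it can lie between two aqueous layers, but the arrangement depends on your conditions.
2. Decant the top aqueous layer, since the extract lies beneath it.
3. If you counted three layers, put a microsyringe tip at the tube bottom and slowly remove the lowest. Decanting leaves this salty liquid behind, where it inflates the volume and dilutes the analytes.
4. Measure the remaining phase and add ethanol last, because solvent would mix any leftover aqueous liquid into the extract.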